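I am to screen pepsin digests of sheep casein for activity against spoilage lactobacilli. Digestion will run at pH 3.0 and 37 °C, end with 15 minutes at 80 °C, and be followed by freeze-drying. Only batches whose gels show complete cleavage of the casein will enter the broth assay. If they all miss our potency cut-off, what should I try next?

Incomplete digestion is the obvious worry, but the gels will already have excluded it.

What bothers me is that I would be judging a mixture only after exposing it to a temperature chosen for convenience. Active structures differ in what they can withstand, so such handling can leave the full weight of material with only its toughest activities. People surveying the hosts of microsporidian parasites meet something similar. Frozen spores can still infect an easy host yet fail in a barely susceptible worm, probably because storage weakens them, whether through cold or age.

My equivalent of their freezer is the 80 °C bath, and my false negative would be a useful casein digest thrown away. For casein this is only a suspicion. With lactoferrin, though, heating to stop pepsin can cost about twentyfold in antibacterial potency compared with stopping at pH 8.0. Its best-known peptide, lactoferricin, is heat-stable, but the digest may rely on other components.

So before changing protein, I will split a new digest, heating half and stirring 1 M NaOH into the rest until it stays at pH 8.0. After matching final pH and salt, I will compare minimum inhibitory concentrations. If heated halves need at least four times as much across independent digests, I will rescreen everything unheated.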